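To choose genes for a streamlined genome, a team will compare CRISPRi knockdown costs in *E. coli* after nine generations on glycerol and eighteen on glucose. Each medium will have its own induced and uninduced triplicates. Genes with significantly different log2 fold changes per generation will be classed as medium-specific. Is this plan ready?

Uneven starting abundance is the obvious worry, but each medium's uninduced cultures supply a baseline for every guide.

The weakness is an imposed functional form, whose errors must emerge in the fitted quantities. Similarly, NMR fits of fat with one fixed curve per phase report nonexistent crystals, probably to absorb unexplained signal. Here proportional depletion is imposed, and the medium effect absorbs departures. Plateaus would mislabel generally needed genes as glycerol-specific, inviting harmful deletions from a glucose strain. Lag would reverse the bias.

Since nonlinear scaling can create such hits, the team should match generations, or verify that long against short fold changes give a straight line of slope two. Failing both, they should estimate strain doublings as generations plus log2 fold change, align these across induced samples by cyclic LOESS, and reconstruct counts before testing interactions, confirming candidates individually before deleting anything.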